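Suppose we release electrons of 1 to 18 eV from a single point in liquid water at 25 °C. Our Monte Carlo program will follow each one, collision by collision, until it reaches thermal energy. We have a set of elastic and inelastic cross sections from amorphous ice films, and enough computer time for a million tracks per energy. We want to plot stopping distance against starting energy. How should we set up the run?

The choice to dwell on is elastic scattering. Take those ice values, deflect isotropically, and your slow electrons will finish farther out than radiolysis kinetics imply. The ice mean free path is longer, and longer strides carry a random walker farther.

Could we just multiply the cross sections? You would need a factor of about twenty to match radiolysis, and the fit would still be poor at low and high energies. So begin with elastic mean free paths derived from the liquid, and draw deflections from the angular distributions that belong with them. Expect a better fit, though only partial agreement with radiolysis. Your ice inelastic tables can stay.

Now, labs get differing results here, so run both elastic sets with everything else fixed. Below 2.5 eV, compare with photoinjection distances. At 8.0–14.1 eV, compare the root-mean-square electron–partner separation with the 6.9–8.3 nm inferred from radiolysis. Above several hundred eV, use continuous-slowing-down ranges as a rough guide. Should ice fit all three, keep it and report the sensitivity. If it overshoots and the liquid set does better, draw your plot from the liquid run.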